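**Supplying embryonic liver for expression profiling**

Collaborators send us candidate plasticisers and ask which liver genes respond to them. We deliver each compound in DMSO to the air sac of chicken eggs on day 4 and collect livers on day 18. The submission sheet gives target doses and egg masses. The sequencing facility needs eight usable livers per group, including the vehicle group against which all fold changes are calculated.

1. Prepare labels, molten paraffin, a horizontal rack and all solutions first, so that nothing delays a dosed egg. Concentration (µg/µl) equals dose (µg/g) times egg mass (g), divided by 20 µl.
2. Candle, randomise and interleave the groups, so that handling differences cannot masquerade as gene responses.
3. Disinfect and drill one egg. Dispense 20 µl onto the inner membrane gently, because a puncture can harm the embryo.
4. **Wax the hole and lay that egg flat immediately. Notes and the next egg come afterwards.** Batch injection looks efficient, but a few upright minutes reportedly cost embryos, probably by holding them beneath concentrated DMSO. You would have fewer livers, taken from a possibly selected set of survivors.
5. Keep eggs flat in random incubator positions, turning every six hours. An upright rest would reintroduce the risk.
6. Compare survival in vehicle and uninjected eggs before booking sequencing. Step 4 is based on experience alone, so verify your own losses.
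7. Measure the compound in a few embryos per dose, since unchanged expression may reflect poor delivery.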